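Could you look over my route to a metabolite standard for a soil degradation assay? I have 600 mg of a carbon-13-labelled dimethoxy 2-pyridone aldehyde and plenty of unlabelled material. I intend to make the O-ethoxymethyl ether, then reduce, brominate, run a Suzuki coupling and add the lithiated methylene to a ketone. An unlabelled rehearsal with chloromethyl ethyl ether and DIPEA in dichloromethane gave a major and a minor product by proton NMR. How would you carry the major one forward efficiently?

Your major product may well be N-protected, since less polar solvents can favour nitrogen with this reagent. You might not notice until the last step, where an N-protected pyridone can develop the normal anion colour without adding to the ketone. I would proceed as follows.

1. Assign both products by HSQC, since mass and proton shifts will not settle it. The O-ether's acetal carbon lies near 91 ppm, and its N-linked counterpart should lie at 71–78 ppm.
2. Rehearse again in dry DMF at 0.3 M, adding 2 equivalents of DIPEA before 3 equivalents of the chloromethyl ether. Contain this reagent as a volatile carcinogen, and allow 3 hours at room temperature.
3. Partition between water and ethyl acetate, measure the crude ratio, and chromatograph, beginning with 9:1 hexanes/ethyl acetate. Budget for losing about a third of the material.
4. If oxygen selectivity disappoints, adjust solvent polarity. Avoid silver carbonate, which can give solely the N-isomer here.
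5. Commit the labelled batch only after the rehearsal works, because this solvent preference rests on little evidence. The O-ether should survive your reduction, bromination and coupling.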